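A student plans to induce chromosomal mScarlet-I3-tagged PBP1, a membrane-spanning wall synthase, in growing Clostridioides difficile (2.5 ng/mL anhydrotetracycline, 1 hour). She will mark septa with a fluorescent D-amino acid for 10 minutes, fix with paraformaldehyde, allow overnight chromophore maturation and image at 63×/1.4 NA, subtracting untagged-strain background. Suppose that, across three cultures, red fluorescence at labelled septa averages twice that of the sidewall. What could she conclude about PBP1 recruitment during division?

The interpretation depends on how bright a septum would be if PBP1 had no preference for it. The sidewall has one cytoplasmic membrane, whereas an ingrowing septum is lined by membrane on both faces. These two layers lie only tens of nanometres apart, far below the roughly 250 nm resolution of a 1.4 NA objective in the red. A protein spread evenly through the membrane should therefore appear about twice as bright at a well-developed septum.

That effect is as large as the entire observed difference. The exact baseline depends on how far the septum has closed, the focal plane and how the sidewall is measured, so it could lie somewhat above or below two. Subtracting untagged-strain background removes autofluorescence but leaves this geometry untouched. The D-amino acid identifies sites of wall synthesis or remodelling without showing which enzyme is responsible, and agreement across three cultures would be expected from geometry too.

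A second concern is that induced, tagged PBP1 might saturate a limited number of septal binding sites, with the excess spreading through the membrane and masking recruitment. Modest chromosomal induction makes gross overproduction less likely, although the level relative to native PBP1 is unknown. This mainly limits how strongly a lack of enrichment could be interpreted.

She could conclude that tagged PBP1 is present in both septal and sidewall membranes, but the twofold signal is no evidence of specific recruitment. The likeliest reading is a roughly uniform membrane distribution, which still allows PBP1 to work at the septum. To test recruitment, she should measure the same ratio for a uniformly distributed membrane protein carrying mScarlet-I3, processed identically and compared at matching stages of septation. Only a PBP1 ratio clearly above that reference would demonstrate enrichment, and a tagged divisome protein would provide a useful positive control.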